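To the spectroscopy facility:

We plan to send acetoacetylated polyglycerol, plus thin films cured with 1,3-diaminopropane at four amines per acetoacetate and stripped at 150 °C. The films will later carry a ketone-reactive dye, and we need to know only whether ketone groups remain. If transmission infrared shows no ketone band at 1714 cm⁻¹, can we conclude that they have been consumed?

Reply:

Your feed is well above stoichiometry, and forcing a reaction can send part of it down a side route. That misleads people when they count all consumed starting material as the desired product. With this diamine, some singly attached molecules probably become six-membered aminals instead of crosslinks, so the glass transition falls below its best value. That may well happen in your films.

Your question, however, concerns only the ketone. An enamine crosslink removes it, and so does an aminal, so their proportions cannot change the answer. Send the samples as planned. We will compare them with the uncured resin, fitting the ketone separately from the neighbouring ester band as usual. If it is absent, you can report the ketone consumed to within our detection limit.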